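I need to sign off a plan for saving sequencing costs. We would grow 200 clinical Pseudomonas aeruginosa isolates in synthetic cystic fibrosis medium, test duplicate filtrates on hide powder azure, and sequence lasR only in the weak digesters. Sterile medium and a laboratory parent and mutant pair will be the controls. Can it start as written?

This searches for one broken pathway through an output that others might also supply, and any working alternative makes a break hard to see. In immune cell co-cultures, blocking nitric oxide barely relieves adjuvant-induced suppression of T cells, because prostaglandin E2 still imposes it. Our equivalent of the prostaglandin could be LasR-independent proteases, though that's only a hypothesis. Mutants that digest hide normally would never reach the sequencer.

So the screen must change. Hide powder misses protease loss in some clinical lasR mutants, however good the laboratory controls look. I'll substitute skim milk agar and Elastin-Congo Red, using filtrates diluted to the same harvest density and cutoffs between proficient and deficient controls. Isolates low on both will go for sequencing, and borderline or split results will be repeated before anything is excluded.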